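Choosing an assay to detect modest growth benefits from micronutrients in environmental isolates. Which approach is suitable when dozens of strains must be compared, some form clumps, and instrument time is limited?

I would grow the strains in deep-well plates on an ordinary shaker and measure total cell protein at a few time points. Protein measured after lysis is largely unaffected by clumping, and samples can be frozen and read together in minutes per plate.

1. Preculture in defined medium without the micronutrient for two passages where growth allows, then wash the cells to limit carryover. Use acid-washed or metal-free vessels when testing metals.
2. Inoculate 0.5 to 1 mL cultures at about 1:100, dispersing clumps as well as possible. Keep supplemented and unsupplemented wells on the same plate, with the same inoculum, randomised positions and a breathable seal.
3. Harvest separate plates at two points during active growth and once at the plateau, grouping fast and slow strains after a pilot. A final reading alone misses nutrients that only speed growth.
4. Pellet and wash each whole culture in its well, since subsampling clumps creates much of the noise. Lyse in 0.1 M NaOH with 1% SDS at 80 to 90°C for about 15 minutes, checking that this works for your toughest isolates, then run a BCA assay with standards in the same solution.
5. Use triplicate wells on at least three independent days, with uninoculated blanks and a known auxotroph as a positive control. Compare log ratios of supplemented to unsupplemented growth within each strain, control the false discovery rate, and retest hits across a dose range.

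Run the pilot on about six strains, including the worst clumpers. With 10% variation between replicate experiments, three repeats will not reliably reveal a 10% benefit, so let that variation set your replication. If you are testing vitamins, include a cooler temperature too, since a strain that makes its own may benefit from a supply only away from its optimum. This does not hold everywhere, so let the pilot decide whether the full screen needs both temperatures.

For strains that disperse well, occasional OD readings are cheaper and sufficient. ATP luminescence is better when biomass is very low, although it also reflects physiological state, and dry weight from flasks suits heavily filamentous isolates. Save continuous growth curves for the dispersed hits, where they can distinguish shorter lag from faster growth.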